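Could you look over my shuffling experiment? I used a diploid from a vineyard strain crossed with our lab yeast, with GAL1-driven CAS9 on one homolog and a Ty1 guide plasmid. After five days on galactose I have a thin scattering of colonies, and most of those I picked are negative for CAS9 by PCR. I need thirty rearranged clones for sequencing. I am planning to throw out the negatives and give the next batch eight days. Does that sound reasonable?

Keep the negatives. Cutting promotes chromosome loss and loss of heterozygosity, so they probably shed CAS9 while being rearranged and then stopped changing. Expect roughly three alterations apiece, aneuploidy aside, about half of them structural. Cure the guide plasmid and sequence a handful first, because that estimate has little testing across strains. Record whatever removed CAS9 separately, since you selected for it.

For more clones, give two to four hours of galactose, then glucose. Each clone should be about as altered, and most cells will live. Eight days is unlikely to add anything.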